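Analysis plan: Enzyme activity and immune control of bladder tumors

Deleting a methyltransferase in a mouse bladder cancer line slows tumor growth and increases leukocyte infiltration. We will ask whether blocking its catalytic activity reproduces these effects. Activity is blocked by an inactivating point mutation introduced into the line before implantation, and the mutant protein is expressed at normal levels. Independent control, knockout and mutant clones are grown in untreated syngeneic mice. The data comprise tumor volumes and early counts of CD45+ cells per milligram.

We will compare the three genotypes directly. Extra work to establish equivalence would be needed if activity were blocked by a circulating drug. Such a drug also reaches host leukocytes and their precursors, and can reproduce a knockout's growth curve while reversing its effect on infiltration. That behavior has limited and conflicting support, and anyone extending this work to a drug should check for it with early counts and Rag2-deficient hosts. Here, both alterations reside in the implanted cells and the mice receive no compound, so no arms for host drug exposure are required.

Log tumor volume at the prespecified endpoint and log CD45+ density will each be modeled with genotype as a fixed effect and clone as a random effect. We will report mutant-to-control, knockout-to-control and mutant-to-knockout ratios with 95% confidence intervals.

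If the mutant and knockout agree within prespecified margins on both outcomes, we will conclude that losing catalytic activity in cancer cells is sufficient to reproduce the deletion. A mutant resembling the control will instead point to a noncatalytic role.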